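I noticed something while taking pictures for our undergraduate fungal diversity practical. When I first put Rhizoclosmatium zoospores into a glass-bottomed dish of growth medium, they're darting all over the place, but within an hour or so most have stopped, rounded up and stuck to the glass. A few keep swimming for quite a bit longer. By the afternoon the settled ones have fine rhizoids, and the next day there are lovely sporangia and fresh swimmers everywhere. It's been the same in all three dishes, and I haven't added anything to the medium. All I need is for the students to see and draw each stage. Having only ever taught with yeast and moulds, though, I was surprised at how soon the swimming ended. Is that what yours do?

Yes, that's normal for Rhizoclosmatium, and it sounds like a healthy culture. Zoospores are a brief dispersal stage running on stored reserves, and given nutrients and a surface, many settle within an hour. They retract the flagellum, form a wall and put out rhizoids, then swell into sporangia. A few always swim for longer, and fresh swimmers the next day mean you've seen the whole life cycle.

For the practical, stagger the dishes so that every stage is available at once. Start one about 24 hours ahead for mature sporangia and release, one the evening before for growing thalli, one four to six hours ahead for young rhizoids, and one an hour ahead for newly settled cysts. Keep the medium and temperature you used for the pictures so your timings hold. Release is the hardest moment to catch, so a couple of extra dishes started a few hours either side of the oldest are worthwhile.

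For swimmers, flood a one- or two-day-old plate with a few millilitres of sterile water about 20 to 30 minutes before you need them. Have the students look at these first, then return to the same dish at the end to see how many have settled. Keep a spare plate for a second harvest.

Seed lightly so that each rhizoid system stands clear of its neighbours, and use phase contrast or partly close the condenser diaphragm to show the finest branches. If the swimmers are too quick to draw, a little Lugol's iodine on a separate slide will stop them and help show the flagellum.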